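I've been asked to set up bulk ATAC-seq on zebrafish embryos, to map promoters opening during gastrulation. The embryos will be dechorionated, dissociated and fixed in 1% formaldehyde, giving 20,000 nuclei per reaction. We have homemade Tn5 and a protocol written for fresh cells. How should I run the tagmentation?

My material will be chemically altered, while the available recipe was tuned on the unaltered kind. Alteration can move the best working conditions, so borrowed settings make a sample look worse than it is. Carboxylated mannan, a modified yeast polysaccharide, is underrated that way: extra calcium partly restores its binding signal with a lectin, while doing nothing for ordinary mannan.

Here the alteration is fixation and the borrowed setting is 37 °C, so I could miss weak promoters. In fixed human lymphoblastoid nuclei, 55 °C raises transcription start site (TSS) enrichment about 1.5-fold, although it lowers it in native nuclei. For fish that's only a suspicion. I'll split one fixed batch, tagment for 30 minutes at each temperature, and compare TSS enrichment, mitochondrial fraction and reads in pooled peaks. If 55 °C wins, I'll use it throughout, allowing for more mitochondrial reads and slightly less enhancer coverage.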